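A laboratory stock is chosen for one property, but brings its whole genome along, including faults that can be mistaken for experimental results. The reference strain of the bacterium Gardnerella vaginalis secretes no detectable formate, unlike its relatives, probably because a mutation cuts short the necessary enzyme. Anyone using it alone could decide that the species cannot feed formate to its neighbours. Being standard does not make a stock intact.

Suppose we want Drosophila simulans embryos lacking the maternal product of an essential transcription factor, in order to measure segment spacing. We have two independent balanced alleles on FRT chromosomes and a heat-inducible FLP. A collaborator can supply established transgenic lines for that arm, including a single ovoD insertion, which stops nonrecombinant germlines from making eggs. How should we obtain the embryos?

That lone insertion is our reference strain, and nothing yet shows that it leaves our gene working. In D. melanogaster, the common 2R ovoD chromosome is lethal over grainyhead (grh) alleles, probably because the transgene landed in grh. A similar clash here is only a possibility, but would make a feasible experiment look impossible.

First cross both alleles to balanced ovoD males without heat shock. If about a third of adults lack balancers, use ovoD. If that class is missing with both, do what grh requires: induce clones over a maternally expressed GFP with the same FRT, use fathers without GFP, and hand-pick nonfluorescent embryos before fixing. Also confirm that any paternal balancer marker appears in half of them before genotyping by its absence, since ftz-lacZ can go undetected when maternal grh is missing.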